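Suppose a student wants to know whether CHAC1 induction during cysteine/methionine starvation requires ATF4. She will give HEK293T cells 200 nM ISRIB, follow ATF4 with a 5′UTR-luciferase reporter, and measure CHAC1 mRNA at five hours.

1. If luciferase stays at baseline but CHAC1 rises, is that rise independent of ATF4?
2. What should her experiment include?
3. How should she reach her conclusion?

1. The usual reading equates a flat reporter with no induced ATF4, which fails here. ISRIB blocks both under ER stress, but during this starvation it stops reporter induction and only partly reduces the protein. The remainder could be driving CHAC1.
2. She should blot endogenous ATF4 at five hours in the cells supplying her RNA, comparing fed, starved and tunicamycin-treated cultures, each with and without ISRIB.
3. She should inspect the starved lanes first. If induced ATF4 persists, she should report partial suppression and make no claim of ATF4 independence.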